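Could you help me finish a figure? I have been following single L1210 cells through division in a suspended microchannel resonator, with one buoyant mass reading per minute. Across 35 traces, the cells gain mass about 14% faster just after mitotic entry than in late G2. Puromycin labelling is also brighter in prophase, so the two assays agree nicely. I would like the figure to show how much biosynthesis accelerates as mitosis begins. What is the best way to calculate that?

Before calling that slope biosynthesis, measure it again with mitotic swelling blocked. Cells swell as they enter mitosis, and although the water barely registers, accompanying solutes can. A cell gains only about 2% in 15 minutes, so an extra 0.3% could explain your whole effect. Brighter labelling does not rule this out, because translation can rise alongside swelling without causing the excess.

Add vehicle or 10 µM EIPA, a sodium–proton exchange inhibitor, one to four hours before mitosis and keep it present. Confirm by volume or density that swelling is suppressed, and check that G2 growth is preserved. For each cell, divide slope by mean mass for the first 15 minutes of mitosis and the last 30 of G2, then take their ratio.

Repeat the labelling with and without EIPA, using ten-minute O-propargyl-puromycin pulses. If translation is unchanged, plot the inhibited ratio as your proxy for net biosynthesis and call the lost excess swelling-associated. If translation falls, you cannot separate them. This control has had little testing, so both checks matter.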